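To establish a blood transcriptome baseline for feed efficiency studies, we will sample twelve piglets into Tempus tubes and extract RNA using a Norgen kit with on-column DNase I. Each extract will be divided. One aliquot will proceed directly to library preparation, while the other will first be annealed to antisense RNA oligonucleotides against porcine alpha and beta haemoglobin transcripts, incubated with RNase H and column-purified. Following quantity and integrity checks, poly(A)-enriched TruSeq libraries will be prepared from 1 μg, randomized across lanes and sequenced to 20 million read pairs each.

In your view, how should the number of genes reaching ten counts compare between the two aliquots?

Any gain depends on removing globin transcripts, which take a large share of pig blood mRNA reads. Cutting them away from their poly(A) tails would free those reads and lift weakly expressed genes over ten counts.

The difficulty is that your oligonucleotides are RNA. RNase H cleaves the RNA strand of an RNA:DNA hybrid, and it will leave your RNA:RNA duplexes essentially untouched. Globin messages will keep their tails, survive the column and be captured on oligo(dT) as usual. Bound oligos are unlikely to help much by blocking reverse transcription, since the preparation involves heating, washing, fragmentation and random priming.

The treated aliquot still undergoes warming, incubation with magnesium and another purification, which can nick and lose RNA. Loading 1 μg compensates for the lost mass, but nicking followed by poly(A) selection adds some 3′ bias and may cost a few borderline genes. Your quantity and integrity checks could look acceptable without revealing that depletion had failed. DNase I carryover would matter for DNA oligos, although the column washes should remove nearly all of it.

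As written, I expect about the same number of genes to reach ten counts in both aliquots, perhaps slightly fewer in the treated one, with similar globin fractions. Order the antisense sequences as DNA, and confirm alpha and beta globin loss by oligo(dT)-primed RT-qPCR on one or two extracts before making libraries. With that change, the depleted aliquot should detect more genes.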